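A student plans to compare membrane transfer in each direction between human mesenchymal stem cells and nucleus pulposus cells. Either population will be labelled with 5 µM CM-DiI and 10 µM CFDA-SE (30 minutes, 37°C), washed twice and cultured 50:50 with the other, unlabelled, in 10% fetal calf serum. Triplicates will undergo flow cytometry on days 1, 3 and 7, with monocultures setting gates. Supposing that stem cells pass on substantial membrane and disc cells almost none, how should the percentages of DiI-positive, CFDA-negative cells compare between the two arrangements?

I start from the fact that CFDA-SE tracking was developed on lymphocytes, which are small, uniformly labelled and barely autofluorescent. It relies on donors staying clearly brighter than unlabelled cells. These larger, adherent cells are more autofluorescent, so could dividing donors fade into the DiI-only gate? They would need to lose nearly all of a signal that typically starts hundreds of times above background. Even with early dye loss, roughly two to four divisions should leave them distinguishable, and DiI dilutes too. Labelled monocultures on each day will show this.

Next I wonder whether free DiI could stain recipients directly. To erase the difference, it would have to rival substantial membrane transfer. But CM-DiI is very hydrophobic and well retained, and the cells are washed before mixing. Carryover, debris and serum-mediated exchange should give a modest background in both arrangements. Exposing unlabelled cells to the final wash and to ultracentrifuged donor medium would gauge the free dye contribution.

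I therefore expect a clearly higher percentage of DiI-positive, CFDA-negative cells when the stem cells are labelled, probably rising from day 1 to day 7. With labelled disc cells, it should stay near background. I would express it as a share of CFDA-negative cells, since the 50:50 ratio may drift.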